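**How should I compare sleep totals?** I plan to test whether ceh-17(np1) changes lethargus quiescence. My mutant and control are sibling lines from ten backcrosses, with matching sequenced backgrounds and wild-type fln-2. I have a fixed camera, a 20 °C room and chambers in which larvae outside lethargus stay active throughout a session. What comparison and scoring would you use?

**Best answer.** Most people would ask about confinement inducing sleep, but your awake larvae keep moving.

The subtler issue is attributing a strain's behavior to one gene, since inherited extras also enter the measurement. Similarly, protein made in bacteria can arrive with phosphate attached, probably by the host, inflating the apparent work of an enzyme added later. In stock-center np1 worms, fln-2(ot611) or another variant makes totals look normal until outcrossing, although sleep bouts still fail to lengthen properly after longer activity.

Your lines are already outcrossed, verified and matched, so even a negative result would be informative. Record them side by side, one frame every two seconds. Subtract consecutive images, call changes below 1% of body size quiescent, and compare fractions in ten-minute windows.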